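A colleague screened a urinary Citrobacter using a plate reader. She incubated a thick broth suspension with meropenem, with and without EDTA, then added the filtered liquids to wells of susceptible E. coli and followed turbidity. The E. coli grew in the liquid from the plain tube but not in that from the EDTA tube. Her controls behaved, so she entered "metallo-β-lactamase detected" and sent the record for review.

Reading EDTA rescue as metalloenzyme inhibition is customary, but crowded cells can destroy meropenem with a weak serine enzyme, and EDTA may simply suppress those cells. That explanation remains unproven, so she should mark the class unconfirmed and test it. She needs carbapenem and ceftazidime-avibactam MICs, carbapenemase PCR, and a rerun comparing imipenem with imipenem-relebactam, including serine and metalloenzyme controls. If relebactam preserves the drug, a serine enzyme is favored. Susceptibility and negative PCR also occur with genuine metalloenzymes, so she must finish inhibitor testing or sequencing before anyone relaxes precautions.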